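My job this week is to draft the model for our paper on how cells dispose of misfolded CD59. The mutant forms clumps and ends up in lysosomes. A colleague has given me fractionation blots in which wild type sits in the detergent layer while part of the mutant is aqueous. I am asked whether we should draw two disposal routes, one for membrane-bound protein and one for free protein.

A second route assumes an anchorless population, and these blots do not establish one. Clumped protein can stay aqueous with its GPI anchor intact, presumably tucked inside. I need to settle that before drawing anything.

The order matters most. I will bring unseparated Triton X-114 lysate to 3 M guanidine for 45 minutes, keeping a native portion for comparison. Then I will dilute about sixfold with detergent-containing buffer, warm to 37°C, and spin. If the aqueous band largely moves into detergent, masking becomes the likely explanation.

I still need cleavage by the phospholipase PIPLC to identify an anchor, and the remaining 0.5 M guanidine can stop it. So I will draw off the aqueous layer completely, make the 50 µL detergent layer up to 600 µL with 0.1% Triton X-114 in PBS, and chill it clear. Paired tubes get 8 U enzyme or none for 2.5 hours at room temperature before repartitioning.

Enzyme-dependent loss from detergent would undercut the case for two routes. This approach is thinly tested, so I will check an endogenous anchored protein and put no percentages on the diagram.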